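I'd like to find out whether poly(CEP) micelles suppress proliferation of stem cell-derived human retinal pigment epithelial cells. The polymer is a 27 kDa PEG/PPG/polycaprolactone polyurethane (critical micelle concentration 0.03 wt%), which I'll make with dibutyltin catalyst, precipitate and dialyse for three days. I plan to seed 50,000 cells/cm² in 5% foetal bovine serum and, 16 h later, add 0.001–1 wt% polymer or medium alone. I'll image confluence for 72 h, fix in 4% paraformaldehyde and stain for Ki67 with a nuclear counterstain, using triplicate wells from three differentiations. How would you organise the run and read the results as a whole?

Confluence assays work best on cell lines that keep a steady size and stay attached. Pigment epithelial cells spread, pack and become contact-inhibited, so area can diverge from number. Your seeding density should leave room for growth, and nuclear counts will resolve this, although Ki67 may fall in crowded controls by 72 h.

Could killing masquerade as arrest? PEG-coated micelles of this kind are usually mild, and enough death to flatten a growth curve should show as rounding, detachment and lost nuclei. Residual dibutyltin deserves a calculation because dialysis removes hydrophobic compounds poorly. At 1 wt% polymer, 100 ppm residual catalyst would give roughly 1.6 µM, potentially harmful, but at 0.1 wt% it gives only 0.16 µM before serum binding. Precipitation should remove much of it, so the concern mainly affects your top dose.

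I'd run half-log doses spanning 0.03 wt%, with equal serum throughout and every dose on each differentiation's plate. Fix spare wells at dosing for a starting count, and add a dead-cell dye before final fixation. Read the growth curves, nuclear counts and Ki67-positive fraction together. Slower growth and lower Ki67, with intact cells at or above the starting count, indicate suppressed proliferation. Falling counts or increased death indicate toxicity, while lower confluence with unchanged counts indicates reduced spreading. Onset above 0.03 wt% would fit a micellar effect without proving it. If suppression appears only at 1 wt%, measure residual tin before crediting the polymer.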